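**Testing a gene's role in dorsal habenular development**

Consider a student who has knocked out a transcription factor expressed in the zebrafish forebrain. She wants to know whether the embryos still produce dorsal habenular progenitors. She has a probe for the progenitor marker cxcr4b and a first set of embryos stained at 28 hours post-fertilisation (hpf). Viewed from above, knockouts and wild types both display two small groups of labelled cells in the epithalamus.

A marker identifies a cell type only at the right age and position. At this age, paired cxcr4b labelling belongs largely to pineal projection neurons, which a knockout may retain without making any habenular progenitors. Normal habenular labelling is still undetectable or amounts to a few cells on the left.

The student should therefore assay at about 36 hpf. She combines fluorescent hybridisation with HuC/D and nuclear staining, delineates the pineal anatomically in dorsal confocal sections, and evaluates the habenula on each side. Absence is meaningful only when practically all stage-matched siblings are positive, and retinal signal shows that the probe worked. She then examines habenular brn3a at 48 hpf, using the tectum solely as a staining control.

Losing both markers supports an early progenitor defect, although delay, death and failed specification all remain possible. Normal cxcr4b followed by reduced brn3a suggests a later requirement. Because this schedule derives from sparse observations at 28.5°C, she should validate it in her own clutches. It says nothing about the ventral habenula.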